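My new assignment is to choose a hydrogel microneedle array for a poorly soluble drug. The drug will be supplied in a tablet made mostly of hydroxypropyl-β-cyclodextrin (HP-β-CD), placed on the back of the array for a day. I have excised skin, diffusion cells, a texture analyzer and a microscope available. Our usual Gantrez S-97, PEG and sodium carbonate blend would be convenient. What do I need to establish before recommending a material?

Above all, I need to know that the needles come out whole after wearing this particular tablet. Our usual blend passes dry strength and insertion tests and stays intact under glucose. Yet it leaves tips in excised pig skin after 24 hours under olanzapine tablets with roughly 80% or more HP-β-CD. That is as far as the evidence reaches, but I won't count on another drug, less cyclodextrin, shorter wear or omitting carbonate to save it.

I'll therefore begin with citric-acid-crosslinked PVA/PVP, which holds together under those tablets. Its lower swelling doesn't put me off, because it delivers at least as much olanzapine. I'll keep the cyclodextrin too, since substituting glucose gives no detectable olanzapine delivery.

1. I'll mix an aqueous blend containing 15% PVA (85–124 kDa, 87–89% hydrolyzed), 10% PVP (58 kDa) and 1.5% citric acid, all by weight.
2. I'll cast and dry it, then crosslink it at 130 °C for three hours.
3. I'll confirm penetration with dry arrays, since insertion comes before swelling.
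4. Unless my exact pairing is already known to stay intact, I'll insert about ten arrays into excised skin, giving half the real tablet and half a glucose tablet.
5. I'll hold the skin over buffer at 37 °C for the full day.
6. I'll note whether the tablets have dissolved and remove every array in the same way.
7. Under the microscope, I'll count both missing tips and fragments lodged in the skin.

Those counts will tell me whether tips detach, without telling me why. If they detach under the real tablet, I'll change gels and repeat the run. If the glucose controls also break, I'll look into curing, swelling and my handling as well. Once the reservoir dissolves and every needle emerges complete, I'll recommend that pair and move on to optimizing delivery.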